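A quarter of a milligram of purified oxygenase per milligram of lysate protein can look dead where a smaller dose works. The lysate supplies the enzyme's partner proteins, and the surplus probably ties them up in incomplete complexes. What I take from this reading is that when partners are scarce, the amount added stops measuring the amount working.

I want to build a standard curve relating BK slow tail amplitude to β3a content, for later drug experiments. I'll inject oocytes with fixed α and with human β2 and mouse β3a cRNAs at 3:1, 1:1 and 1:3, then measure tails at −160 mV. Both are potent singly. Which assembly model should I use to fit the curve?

My horizontal axis assumes that input equals working share, although both subunits depend on a fixed partner, α, much as the oxygenase depends on its lysate. For this pair the assumption fails, though the mechanism is unknown. Equal amounts give essentially β2 currents, even though β3a inactivates faster. My supposed midpoint would have almost no tail, and I might invent cooperativity to explain it.

Unlike the oxygenase, β3a needs a higher dose, since even a fourfold excess restores only about half its tail. With β2:α near 1:1, I'll use 4-, 8-, 12- and 24-fold excesses, keeping the same stocks and oocyte batch. I'll fit one shared factor, s, to turn injected amounts into effective β2 fractions, sQ2/(sQ2 + Q3), and judge candidate models only on that corrected axis.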